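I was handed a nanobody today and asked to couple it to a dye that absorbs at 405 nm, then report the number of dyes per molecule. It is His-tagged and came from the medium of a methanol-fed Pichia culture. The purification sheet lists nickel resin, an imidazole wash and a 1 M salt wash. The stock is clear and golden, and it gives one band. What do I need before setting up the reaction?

That golden color cannot come from the nanobody itself. It suggests bound Pichia pigment, which resists salt, escapes gels and would count as dye at 405 nm. Before labeling, I'll dialyze a portion, rebind it to nickel resin, wash with 20 column volumes of 1% lauryldimethylamine N-oxide (LDAO), rinse with 30 of detergent-free buffer and elute. Triton X-100 won't substitute. I want no absorbance from 350 to 500 nm. Support for this wash is narrow, so I'll compare recovery and antigen binding with an untreated portion.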